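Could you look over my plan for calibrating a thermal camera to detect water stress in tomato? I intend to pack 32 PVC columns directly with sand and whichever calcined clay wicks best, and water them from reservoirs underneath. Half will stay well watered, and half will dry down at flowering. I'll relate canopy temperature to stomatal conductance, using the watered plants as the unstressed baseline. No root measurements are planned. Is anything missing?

Add a polyethylene sleeve to every column. Soybean grown in sand and calcined clay, wick-watered from below, becomes stunted and shallow-rooted in bare PVC, whereas in sleeved pipe it stays healthy and sets seed. Tomato might or might not share that response. If it does, your unstressed baseline would come from plants that are already growing poorly, and you needn't work out what the sleeve does to want to avoid that.

First, put polyethylene tubing inside each empty pipe. Columns 10 cm wide and 50 cm tall work for soybean, but check that your variety has enough room. Leave the tubing open at the bottom so that water can rise, and treat the watered and drying groups alike.

Second, choose the clay by how plants grow in it. Sand with Turface wicks well, yet soybeans in that system develop brown, dead leaf spots and often die before maturity. Such spots would also complicate your thermal images. Start with 60% granitic sand and 40% Safe-T-Sorb by volume, which supports healthy soybeans. Raise tomatoes to maturity in any substitute before relying on it.

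Third, if you want to do without sleeves, set up about five lined and five bare columns beforehand, with your own pipe, mix and tomato variety. Randomize their positions, and give them all the same fertilizer and ample water. At maturity, compare shoot mass, rooting depth and leaf health. Drop the sleeves only if both groups clearly thrive equally.

Finally, inspect the watered plants before taking reference images, and describe them as well-watered, column-grown tomatoes, since a healthy plant could still be smaller than it would be in open ground.

For this calibration, line all 32 columns and fill them with the Safe-T-Sorb mix.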